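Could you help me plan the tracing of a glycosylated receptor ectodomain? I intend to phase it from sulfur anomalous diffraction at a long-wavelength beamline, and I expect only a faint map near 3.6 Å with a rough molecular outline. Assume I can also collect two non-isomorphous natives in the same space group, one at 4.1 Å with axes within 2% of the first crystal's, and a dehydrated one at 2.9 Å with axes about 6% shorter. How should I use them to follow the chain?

Begin cross-crystal averaging with the 4.1 Å native, after checking its multiplicity and outer-shell I/σ. In a cubic two-domain protein, a close-cell partner improves a weak map, whereas a sharper, shrunken one reportedly leaves it uninterpretable. Your receptor could differ, so run one mask and protocol with each native and with neither, then compare connectivity. If neither helps, revisit indexing, hand, mask and starting phases. Otherwise keep the better map. If that is the close-cell map, use each domain's averaged density separately for molecular replacement in the dehydrated crystal, and trace there.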